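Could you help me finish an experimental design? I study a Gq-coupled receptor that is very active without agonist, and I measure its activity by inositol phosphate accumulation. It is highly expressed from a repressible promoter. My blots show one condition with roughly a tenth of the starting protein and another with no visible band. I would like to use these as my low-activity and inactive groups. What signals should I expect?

Inositol phosphates build up when receptor drives G protein and phospholipase C, and a little highly active receptor may nearly saturate that machinery. You can therefore have spare receptors without agonist. Your tenfold reduction may leave about half the signal, and your bandless cells may remain strongly active. That estimate comes from limited experience with US28, so titrate your own receptor, measuring protein and signal together. Plot (treated − background)/(untreated − background) against the protein fraction, taking background from receptor-negative cells. Choose the low group from this curve, and use receptor-null cells as the inactive group.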